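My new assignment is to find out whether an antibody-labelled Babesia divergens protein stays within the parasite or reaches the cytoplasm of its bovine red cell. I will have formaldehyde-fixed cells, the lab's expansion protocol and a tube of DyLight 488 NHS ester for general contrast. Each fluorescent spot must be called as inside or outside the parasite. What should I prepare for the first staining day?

I should prepare two dye solutions, one in PBS and one in 3% BSA/PBS, and compare them before scoring anything. My habit would be to leave albumin out, given that NHS esters react with amines. But in expanded Plasmodium falciparum schizonts that choice gives a picture dominated by protein-dense organelles, while including BSA reveals the parasite's plasma membrane along with the nuclear and red cell membranes. My calls depend on just such an edge. Babesia also lives in red cells, which makes the idea worth trying without guaranteeing the same result.

I will block one expanded gel and halve it, so that fixation and expansion are shared. Each half gets 10 µg/mL dye, secondary antibody and DAPI for 2.5 hours in the dark at room temperature. I cannot count the block as the BSA treatment, since blocked P. falciparum gels stained in PBS keep the dense pattern. Laser power and detector settings stay fixed, and the diluent goes in each filename. If the BSA half shows cleaner parasite and nuclear rims, I will score all samples with that recipe.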